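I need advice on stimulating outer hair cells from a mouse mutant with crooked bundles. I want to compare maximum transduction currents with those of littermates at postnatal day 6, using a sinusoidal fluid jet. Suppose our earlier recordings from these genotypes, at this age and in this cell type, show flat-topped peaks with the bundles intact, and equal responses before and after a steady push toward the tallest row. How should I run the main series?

Use the ordinary sinusoid. A misshapen bundle does deserve a second thought, since immature inner hair cells lacking Gipc3 give less current to a sinusoid alone than they do after an excitatory step. The likeliest reason is that a safe stimulus fails to open some of their usable channels. Such cells call for a step between two matching bursts.

The recordings you describe already settle that concern for your preparation. The peaks flatten at a drive the bundle tolerates, and a push in the excitatory direction adds nothing. Both facts apply to the very genotypes, age and cell type you will be using.

For each cell, increase the drive until the peaks flatten, then average several bursts at that setting. Keep the holding potential, tip size and tip distance consistent between mutants and littermates. Watch the bundle, drop any sweeps collected after its rows come apart, and list a cell whose peaks never flatten as a lower bound. Take the plateau currents as your maxima and compare them directly.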